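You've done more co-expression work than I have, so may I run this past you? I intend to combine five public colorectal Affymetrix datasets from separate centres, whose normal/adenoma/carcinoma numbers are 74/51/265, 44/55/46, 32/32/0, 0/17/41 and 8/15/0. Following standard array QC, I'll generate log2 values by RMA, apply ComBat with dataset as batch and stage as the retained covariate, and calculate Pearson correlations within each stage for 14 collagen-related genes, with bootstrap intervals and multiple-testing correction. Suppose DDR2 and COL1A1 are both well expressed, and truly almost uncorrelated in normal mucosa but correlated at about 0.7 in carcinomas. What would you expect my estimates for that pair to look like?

The pooled data contain 158 normal samples from four datasets and 352 carcinomas from three. Because correlations are calculated within stage, a rise in both genes from normal mucosa to carcinoma cannot itself create a correlation.

The first concern is that stage and dataset are unevenly crossed, so ComBat might leave shared centre offsets in both genes. However, every dataset contains at least two stages, and the two largest contain all three, so batch and stage are separable. Retaining stage in an unbalanced design can overstate confidence in differences between stage means, but those means drop out of a within-stage correlation. Within any one dataset and stage, ComBat only shifts and rescales each gene, leaving Pearson's correlation unchanged. Leftover offsets between centres would have to supply about 30% of both genes' variance, in perfect alignment, to produce a correlation of even 0.3 in normal tissue. A much smaller contribution is likely after correction, and the correlations within individual datasets would reveal an exception.

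The second concern is attenuation by measurement noise. Both genes are well expressed, so background should matter little. If noise contributed roughly a tenth of each gene's variance, a true 0.7 would appear as 0.63, leaving the contrast intact.

The estimates should therefore lie close to the truth. Normal mucosa should give a value near zero, with a 95% interval of roughly ±0.16, and carcinomas should give about 0.65 to 0.7, with an interval of roughly ±0.06. The carcinoma correlation and its difference from normal should comfortably survive correction across the 91 gene pairs. This would be co-expression in bulk tissue, which can reflect varying fibroblast content as well as regulation within cells.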